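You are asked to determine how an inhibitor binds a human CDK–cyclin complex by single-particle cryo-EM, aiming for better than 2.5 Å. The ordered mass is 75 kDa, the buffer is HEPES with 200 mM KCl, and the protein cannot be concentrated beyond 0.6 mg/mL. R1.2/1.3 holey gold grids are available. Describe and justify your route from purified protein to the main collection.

Model answer. The method relies on particles supplying the different viewing angles themselves. In a thin liquid layer they may fail to do so, probably because one side adsorbs to the air–water interface. Detail is then lost along the dominant direction of view.

Small CDK–cyclin complexes can show this in extreme form on ordinary gold grids, so optimising ice alone could leave the inhibitor too smeared to fit. Detergent often demands several times more protein, which this sample cannot provide, while tilting thickens the effective ice and recovers only some missing angles.

I would therefore include an orientation additive in the first freezing session. To protein at 0.4 mg/mL on ice, I would add inhibitor and 200 µM of the 21-residue, lysine-rich peptide resembling the cyclin B1 amino terminus, keeping one aliquot peptide-free. This can support maps near 2.3 Å, on limited evidence. I would apply 4 µL, blot for 1–2 seconds and plunge. After refining at least 500 movies per condition in 3D, I would advance only grids giving wide angular coverage and unstreaked density.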